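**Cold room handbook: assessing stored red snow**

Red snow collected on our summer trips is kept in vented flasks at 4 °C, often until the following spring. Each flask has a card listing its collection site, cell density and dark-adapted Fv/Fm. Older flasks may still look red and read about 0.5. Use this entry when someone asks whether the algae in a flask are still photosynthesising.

1. Dark-adapt for ten minutes and record Fv/Fm. Fixed timing keeps readings comparable.
2. **Always follow with a rapid light curve**, because a field-like Fv/Fm can outlast measurable electron transport. Use nine 20-second steps that reach saturation in fresh snow algae.
3. Calculate rETR = 0.5 × E × (Fm′ − F)/Fm′ at each irradiance E. This estimates electron flow under illumination, which the dark reading cannot do.
4. Fit responses to rETR = E/(aE² + bE + c) and track rETRmax = 1/(b + 2√(ac)) from arrival, initially weekly, since the pace of decline is poorly known.
5. Check flat curves against a filtered blank and active algae to exclude instrument faults.
6. Count pigmented and colourless cells, noting collapse and chytrids, to reveal deterioration. Redness does not prove activity.
7. Mark the card "active" only with measurable transport. If no curve was run, enter "variable fluorescence persists; activity untested".
8. Retest unresponsive flasks through at least a week of favourable conditions, because they may be dormant.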